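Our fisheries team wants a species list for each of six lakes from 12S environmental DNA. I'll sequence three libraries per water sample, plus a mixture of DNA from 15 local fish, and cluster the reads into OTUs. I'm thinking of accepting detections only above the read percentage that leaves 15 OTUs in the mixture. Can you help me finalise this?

That rule could strike uncommon fish off your lists. In bacterial Illumina 16S data, QIIME 1 uclust with ChimeraSlayer can leave gently filtered mixtures severalfold too rich, yet steep cutoffs can sacrifice true members. Find out whether your 12S workflow overcounts too. Exclude just the OTUs supported by one or two reads, and confirm all 15 fish. If extras abound, investigate chimeras and cross-contamination and try a denoiser. Then see what each candidate percentage removes from the lake triplicates. Keep the threshold low enough to retain fish that appear repeatedly and pass those checks.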